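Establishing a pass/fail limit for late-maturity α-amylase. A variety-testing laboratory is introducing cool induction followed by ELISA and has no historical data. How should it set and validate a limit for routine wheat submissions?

Set a provisional limit from reference varieties, then validate it on independent material, because absorbance cutoffs transfer poorly between laboratories. If results feed an official classification scheme, its checks and rules take precedence.

Start with 20–30 authenticated varieties spanning low, intermediate and high LMA, including checks such as Hartog and Kennedy. Run at least three independent inductions with six to eight plants each, typically at 18/12 °C day/night for seven days from about 26 days after anthesis. Put blanks, low and high reference meals and a standard dilution series on every plate. Freeze enough reference meal to bridge future reagent lots.

Use negatives that normally stay low after cooling, such as Hartog and Janz. Warm growth before cooling can amplify LMA and reorder lines, so the tall resistant standards Halberd, Maringa and Chinese Spring may read high in summer and inflate the limit. This may not hold everywhere, so compare cooled and uncooled checks in each season you test.

Choose the limit by ROC analysis of standardised variety means, deciding beforehand which errors you can tolerate, such as missing 5% of susceptible lines. With few known positives, the cooled negatives' mean plus three standard deviations, on a log scale, is a stopgap, though it can fail lines with trivial expression.

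Then lock the limit and test a new panel blind, ideally shared with an established laboratory. Detecting all of 60 susceptible lines supports roughly 95% sensitivity with 95% confidence. Compare a subset with falling number to gauge practical importance.

For routine submissions, report pass, fail or retest, basing the retest zone on variation between runs. Reject any run whose susceptible checks fail to induce or whose negatives do not stay low, and review the limit after two seasons.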